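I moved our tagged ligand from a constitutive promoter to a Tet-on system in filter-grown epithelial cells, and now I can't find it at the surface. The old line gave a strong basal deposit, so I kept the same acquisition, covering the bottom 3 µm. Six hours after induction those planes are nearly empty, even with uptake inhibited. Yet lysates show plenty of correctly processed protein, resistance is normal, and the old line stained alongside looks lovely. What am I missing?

My best bet is that the ligand is above the planes you're imaging. The old line shows where protein accumulates over days, which needn't be where it exits. Basolateral cargo often arrives high on the lateral membrane, just below the tight junctions, and six hours may be too short to build a basal deposit.

Take full-height stacks at 0.3 to 0.5 µm steps with ZO-1 and E-cadherin, and inspect the XZ views. To identify surface protein, apply anti-tag antibody to live cells at 4°C, from each side on separate filters. Antibody reaches lateral spaces poorly, so check a negative by surface biotinylation.

If the surface really is empty, the ligand may be escaping into the medium, which uptake inhibition won't prevent. Blot concentrated apical and basal media, loading equal fractions. If it is normally shed, a metalloprotease inhibitor should help retain it.

Alternatively, it may still be in the late Golgi or carriers, which would look perinuclear or punctate in the same stacks. Include a filter without the uptake inhibitor, since dynamin inhibitors can also slow Golgi export.

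I'd then compare 6, 24, 48 and 72 hours of induction, refreshing doxycycline daily. Lateral signal followed by a basal deposit would mean the new line is fine. If the deposit never appears, titrate doxycycline to match the old line's expression.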